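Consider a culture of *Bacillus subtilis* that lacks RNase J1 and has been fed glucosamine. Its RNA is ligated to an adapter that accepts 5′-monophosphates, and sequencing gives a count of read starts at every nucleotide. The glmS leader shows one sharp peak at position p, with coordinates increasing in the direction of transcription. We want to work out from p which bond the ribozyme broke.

Place the cut between p − 3 and p − 2.

To see why, let c be the downstream fragment's original first nucleotide. Self-cleavage gives it a hydroxyl, so c yields essentially no reads. In this strain, an unidentified activity removes nucleotides c and c + 1, leaving a ligatable monophosphate on c + 2. Hence p = c + 2, and c = p − 2. Equating p with c would misplace the bond by two nucleotides.

As a check, treating the RNA with kinase before ligation should reveal the original end at p − 2.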